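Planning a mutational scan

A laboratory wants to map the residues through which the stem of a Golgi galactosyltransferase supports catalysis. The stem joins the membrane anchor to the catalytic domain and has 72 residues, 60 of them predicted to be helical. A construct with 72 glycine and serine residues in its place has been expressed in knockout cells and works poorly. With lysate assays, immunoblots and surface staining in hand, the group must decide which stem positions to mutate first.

Most people would begin by changing the conserved positions to alanine, assuming that the replacement had already ruled out a simple spacer. It has not. A helix advances about 1.5 Å per residue and an extended chain about 3.5 Å, so the swap altered geometry along with sequence. A flexible linker can be too long as well as too short, and one about half as long may work where this one failed. Settle that before paying for a scan.

1. Estimate an intermediate length from the predicted structure as (1.5 × helical residues ÷ 3.5) + nonhelical residues. Here that gives about 38. The formula is unvalidated and matches only maximum reach, since flexible chains coil.

2. Assemble a series of roughly 4, 38 and 72 residues. The middle linker, at 50–60% of the native count, is the leading candidate.

3. Express all three beside wild type in the knockout cells. Measure cellular product, and divide lysate activity by enzyme abundance. Count cleaved forms likely to contain the whole catalytic domain, or the ratio may be inflated.

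4. Stain with endoplasmic reticulum and Golgi markers. A weak construct held in the reticulum may have a folding or trafficking fault that another length could correct.

5. Judge the sequence by the best replacement. One full rescue shows that it is unnecessary for activity under these conditions. If none rescues, try lengths near the best, and cross-check with single-helix deletions and a soluble stemless enzyme.

6. Examine stability by cycloheximide chase and assembly by co-immunoprecipitation of differently tagged copies, because an active replacement can be defective in both.

If any linker rescues fully, drop the search for stem residues essential to catalysis and aim any scan at the functions that were lost. Support for the half-length starting point is narrow, so let the series decide, and check that rescue holds at endogenous expression.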